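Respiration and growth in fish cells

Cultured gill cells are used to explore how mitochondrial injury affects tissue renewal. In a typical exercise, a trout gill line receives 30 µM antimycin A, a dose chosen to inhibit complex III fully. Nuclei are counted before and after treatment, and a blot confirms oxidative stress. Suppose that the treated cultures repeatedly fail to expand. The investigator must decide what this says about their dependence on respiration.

A quick interpretation would assign to complex III an effect that might belong to one bottle. Antimycin is a mixture obtained by fermentation, and generous doses may reveal additional activities. In rat H9c2 cells, lots that produce similar peroxiredoxin hyperoxidation can range from arresting growth to barely affecting it. Evidence beyond that line is lacking, so gill cells need their own test.

The essential control is replication across about three lots, bought from two or more suppliers. Titrate them side by side with vehicle in each experiment, and verify the respiratory block by oxygen consumption. Keep the serum batch fixed, then repeat in another. Express growth for each lot as log2(final count/initial count) minus the vehicle value, supported by EdU and Annexin V/7-AAD staining. Where antibodies recognize the trout proteins, unusually strong ATF4, CHOP or HO-1 induction offers a further warning.

Attribute arrest to complex III only if the lots concur, preferably alongside an unrelated inhibitor such as myxothiazol. A single lot that permits division while continuously blocking respiration shows that the block is insufficient under those conditions.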